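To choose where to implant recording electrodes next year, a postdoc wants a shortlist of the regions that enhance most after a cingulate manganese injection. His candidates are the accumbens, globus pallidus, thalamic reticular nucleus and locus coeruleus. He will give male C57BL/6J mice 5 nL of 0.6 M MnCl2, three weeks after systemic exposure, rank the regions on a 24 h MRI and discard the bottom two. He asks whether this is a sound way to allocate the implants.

This ranking could discard good sites because of when he looked. The reticular nucleus and locus coeruleus lose signal between 6 h and 24 h, while the pallidum and ipsilateral accumbens gain it. He should image before injection and at 30 min, 6 h and 24 h, divide each region's normalized intensity by its 30 min value, and rank at both delayed times. Early locus coeruleus signal may reflect leakage into cerebrospinal fluid, so he should check the neighboring ventricle and its lining before crediting a projection. No candidate should be dropped on its 24 h value alone.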